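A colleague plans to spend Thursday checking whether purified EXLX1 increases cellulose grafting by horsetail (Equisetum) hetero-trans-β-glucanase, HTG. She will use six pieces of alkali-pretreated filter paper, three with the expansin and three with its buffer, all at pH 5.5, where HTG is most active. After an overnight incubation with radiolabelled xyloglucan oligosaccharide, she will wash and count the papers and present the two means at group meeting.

Expand the experiment to pH 4.5, 5.5, 6.0 and 6.8, with three expansin papers and three control papers at each. As drafted, it samples just the condition in which EXLX1 has no significant effect on HTG. The in vitro stimulation is largest at 4.5 and moderate from 6 to 6.8, so six perfectly handled papers could persuade the group that a real effect does not exist. HTG might loosen cellulose for itself at 5.5, although the dip remains unexplained.

The pretreated paper is a good choice for high counts, and buffer is a fair control for purified protein. Use EXLX1 at a final 0.013 mg/mL. Before Thursday, she should measure the pH of mock mixtures and make sure that overnight incorporation stays linear at all four values, reducing the enzyme dose or time if necessary. She also needs inactivated-enzyme blanks to subtract.

Fold stimulation alone would flatter any condition with a low baseline. She should prepare 24 papers plus blanks, and show the group both the added counts and the ratio at each pH.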